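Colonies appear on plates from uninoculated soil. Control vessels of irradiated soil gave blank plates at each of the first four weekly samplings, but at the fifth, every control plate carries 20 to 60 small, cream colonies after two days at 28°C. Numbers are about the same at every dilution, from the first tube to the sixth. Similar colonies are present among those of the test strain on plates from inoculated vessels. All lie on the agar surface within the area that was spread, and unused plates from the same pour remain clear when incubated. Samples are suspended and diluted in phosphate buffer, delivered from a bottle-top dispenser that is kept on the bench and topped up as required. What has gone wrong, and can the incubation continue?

The buffer or its dispenser is almost certainly contaminated. Organisms from soil would decline with dilution, whereas those in the diluent stay constant, and the clear unused plates exonerate the agar.

Confirm by spreading 0.1 mL of dispensed buffer alongside freshly autoclaved buffer, using sterile disposable spreaders. If both stay blank, check the usual spreader, its alcohol and the tips. Discard the old buffer, clean and autoclave the bottle and dispenser if its design allows, and switch to single-session aliquots.

The incubation can continue, provided that buffer was never added to the vessels. Resample now with fresh diluent, expecting blank controls. Keep the fifth counts only where the test strain is clearly distinguishable. If the buffer was used to moisten the soil and controls still yield colonies, restart.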